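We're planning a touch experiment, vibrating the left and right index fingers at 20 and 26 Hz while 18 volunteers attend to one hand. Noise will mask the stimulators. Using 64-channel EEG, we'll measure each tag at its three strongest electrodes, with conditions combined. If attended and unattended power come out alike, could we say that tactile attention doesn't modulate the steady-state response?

You're letting the size of a response decide where to test its modulation. This presumes that the response keeps the same footprint, and if it doesn't, the main change may lie well away from the centre.

Your electrodes will probably be opposite the stimulated hand. Visual flicker responses also peak contralaterally, yet their attention effect can be ipsilateral, for reasons still unsettled. I can only suspect the same of touch, but your null couldn't exclude it, even with conditions combined for selection. You might be denying a real effect.

Check by submitting each hand's attended-minus-unattended maps to a cluster-based permutation test over all 64 channels, with neighbours spanning the midline. Form clusters at p < .05, evaluate their summed t-values against the largest absolute sums from at least 1,000 sign flips of volunteers' whole maps, and correct for two tags. If the suspicion holds, the difference should appear away from your three electrodes.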